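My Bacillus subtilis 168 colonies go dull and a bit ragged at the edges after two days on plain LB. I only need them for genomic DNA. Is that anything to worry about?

No, that is normal for B. subtilis 168. Its colonies naturally turn matt and irregular at the edges as they age on LB, and they are fine as a source of genomic DNA.

For the best yield, extract from a fresh liquid culture, since older colonies contain lysed cells and some spores, which resist ordinary lysis.

- Pick a single colony into 5 mL of LB and shake at 37 °C until late log phase, around OD600 1 to 2, usually four to six hours. An overnight of 12 to 16 hours also works.
- Pellet 1 to 2 mL and process or freeze it promptly, because Bacillus tends to lyse when left standing without aeration.
- Follow your kit's Gram-positive protocol, typically 20 mg/mL lysozyme for 30 minutes at 37 °C before proteinase K, and include RNase A. If the yield is low, try fresh lysozyme and fewer cells.
- For long reads, use a high molecular weight kit or phenol-chloroform extraction, and avoid vortexing the lysate.

I would only restreak if you see distinctly different colony types among well separated colonies. Keep the plate at room temperature if you need it over the next few days, as vegetative cells survive poorly in the fridge, and go back to the glycerol stock after that.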